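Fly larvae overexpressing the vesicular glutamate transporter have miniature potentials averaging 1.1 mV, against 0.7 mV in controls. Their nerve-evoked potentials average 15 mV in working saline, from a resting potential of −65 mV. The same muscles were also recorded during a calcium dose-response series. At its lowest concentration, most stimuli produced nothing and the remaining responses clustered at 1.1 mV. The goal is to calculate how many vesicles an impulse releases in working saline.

The rare evoked responses are the same size as the minis. When most stimuli fail, successes are mainly single vesicles, so these minis represent single, larger quanta. At hyperexcitable synapses, minis can exceed that evoked peak, probably by combining vesicles, but here the ordinary ratio holds.

Releasing m quanta of size q would give mq if they added linearly. Shrinking driving force reduces this to approximately V = mq/(1 + mq/D), where D is reversal minus resting potential. Rearranging gives m = V/[q(1 − V/D)]. Using the mean mini and a reversal potential near 0 mV gives about 18 vesicles.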